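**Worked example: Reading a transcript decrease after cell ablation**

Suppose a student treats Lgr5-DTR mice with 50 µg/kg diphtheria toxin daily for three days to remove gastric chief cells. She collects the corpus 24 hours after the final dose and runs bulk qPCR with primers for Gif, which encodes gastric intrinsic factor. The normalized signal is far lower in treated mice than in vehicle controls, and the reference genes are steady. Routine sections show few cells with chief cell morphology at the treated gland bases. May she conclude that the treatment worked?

Yes, the ordinary reading is sound. A transcript becomes a poor guide to ablation when surviving cells increase their output of it. That can happen to Lgr5 on this very schedule. It is a Wnt target, and rising stromal R-spondin 3 apparently induces it in the remaining gland and isthmus, sometimes erasing the expected decrease. Findings on that effect are sparse and differ among laboratories, so anyone using Lgr5 should first test it against counts of stained chief cells.

This student, however, measured Gif. It marks mouse chief cells and is expected to fall when they die. Her harvest also precedes the return of chief cell markers, which begins by about the third day after dosing ends.

She can therefore analyze the data as usual. For each mouse, she subtracts the reference Ct from the Gif Ct, then subtracts the vehicle mean of that difference to obtain ΔΔCt. Relative expression is 2^(−ΔΔCt). Her sections supply the evidence that the cells themselves are missing. She reports successful ablation and continues the experiment.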